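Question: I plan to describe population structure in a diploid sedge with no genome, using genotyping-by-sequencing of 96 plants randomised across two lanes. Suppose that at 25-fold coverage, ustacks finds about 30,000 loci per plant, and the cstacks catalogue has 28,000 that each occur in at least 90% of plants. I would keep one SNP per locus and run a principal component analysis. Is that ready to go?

Best answer: Lane effects are the familiar objection, but randomising keeps them from tracking your populations.

The less obvious risk lies in combining inventories made separately for each sample, because entries that fail to join simply look missing. With cstacks, most shared tags can disappear without warning, particularly in deep libraries, perhaps because sequencing errors make real loci seem repetitive.

If that were happening, though, each plant would have many loci while the catalogue had few widely shared ones. On your figures, the widely shared loci account for the great majority of what an average plant contains. There is no room for a large loss at the merge, and little to gain from replacing it. Keep the catalogue and run your analysis.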